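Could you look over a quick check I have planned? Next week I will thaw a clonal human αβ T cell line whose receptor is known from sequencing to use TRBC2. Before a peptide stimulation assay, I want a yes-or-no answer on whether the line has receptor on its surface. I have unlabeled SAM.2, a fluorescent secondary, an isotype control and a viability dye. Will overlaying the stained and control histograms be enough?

Your line is clonal and its chain is known from sequence, so you have no TRBC2 proportion to estimate.

Antibody choice becomes a problem when you count TRBC2+ cells in a mixture. In indirect stains of healthy T cells, SAM.2 scores fewer positives than JX1.1, and normalizing to single-positive cells leaves bias. Results differ between labs, so for that job you would check your reagent on healthy donors and use a validated TRBC1/TRBC2 dual stain, especially for patient samples.

SAM.2 does bind known TRBC2+ lines, though more dimly, and visible binding is all you need. Stain one aliquot with SAM.2 and another with the isotype control, then give both the same secondary and viability dye. Acquire them at identical settings, gate live single cells and overlay the histograms. The fraction crossing a gate need not equal the fraction bearing receptor, so read the shift of the population as a whole.

Go ahead with the reagents you have, and take a clear shift over the control as a yes.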